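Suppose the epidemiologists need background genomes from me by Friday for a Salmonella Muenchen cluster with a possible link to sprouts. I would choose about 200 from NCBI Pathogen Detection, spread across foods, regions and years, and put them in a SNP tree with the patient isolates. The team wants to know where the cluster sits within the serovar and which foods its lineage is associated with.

Ordinarily I'd filter on the serotype column and download, but that assumes the stored SeqSero2 calls are reproducible. For Muenchen, about five in a hundred come out differently when the assemblies are typed locally, most as Valdosta. That group clusters apart, so I could present it as a distant Muenchen lineage and include its food sources in my summary.

I'll put the candidates and our patient isolates through one SeqSero2 installation, using reads and assemblies. Two Muenchen calls earn a background genome its place. Multiple bettercallsal hits plus SISTR quality warnings suggest a mixture, which I'll put aside. A split between reads and assembly sends me to the antigen genes.

Anything called Valdosta twice needs fliC, core genome MLST and pangenome trees containing references for both serovars. If these all support the local calls, I'll drop the group, bearing in mind that this criterion has no known error rate.

Friday's tree will use the background genomes that retype as Muenchen, and disputed ones will wait for those checks.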